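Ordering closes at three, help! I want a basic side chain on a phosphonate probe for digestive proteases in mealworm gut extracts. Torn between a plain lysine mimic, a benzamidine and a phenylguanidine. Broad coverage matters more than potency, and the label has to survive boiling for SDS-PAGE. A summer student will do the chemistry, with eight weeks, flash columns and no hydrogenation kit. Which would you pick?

I'd pick the lysine mimic, as a diphenyl phosphonate. It should cover trypsin-like enzymes broadly, needs no hydrogenation, and the adduct normally survives boiling for SDS-PAGE.

Order 5-bromopentan-1-ol, sodium azide, Dess-Martin periodinane, pent-4-yn-1-yl carbamate (or pent-4-yn-1-ol and trichloroacetyl isocyanate to make it), fresh triphenyl phosphite, copper(II) triflate, polymer-supported triphenylphosphine and a fluorescent azide with click reagents. Have the student condense 5-azidopentanal with the alkynyl carbamate and reduce the azide last, so the columns are done before the compound turns polar. Boc-protected versions of this aldehyde condense badly, and removing a phthalimide can cleave the esters. Supervise the azide steps for toxicity and explosion risk: work small behind a shield, never distil, and wash out sodium azide before using dichloromethane, acid or copper.

Phenylguanidine is my fallback if labelling is weak, using iron for the nitro reduction. I'd skip benzamidine, which is the fussiest synthesis for a beginner.

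All three will largely miss the gut's chymotrypsin-like and cysteine proteases, so add FP-TAMRA if you want a wider view of the serine enzymes.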